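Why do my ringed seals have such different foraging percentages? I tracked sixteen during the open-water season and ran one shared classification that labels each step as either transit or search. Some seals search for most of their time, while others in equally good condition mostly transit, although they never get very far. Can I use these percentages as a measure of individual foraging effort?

Not yet. Seals that "transit" without getting far may be searching broadly. Given one search state, a pooled hidden Markov model can miss almost none of one animal's searching and much of another's, so rescaling will not help. Refit all sixteen together with focused search, broad search and transit, and map the old and new labels side by side. Keep the extra state if it picks out coherent meanders and leaves only quick, directed travel as transit. Then see whether focused plus broad search still differs among seals. Confirming feeding takes video or accelerometers.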